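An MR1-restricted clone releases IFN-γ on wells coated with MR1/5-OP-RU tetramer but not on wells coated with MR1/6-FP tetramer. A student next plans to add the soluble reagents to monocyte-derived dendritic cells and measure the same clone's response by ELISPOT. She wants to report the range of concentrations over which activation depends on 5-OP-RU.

Question 1. What curve shapes should she anticipate?

Answer. The 5-OP-RU response should saturate early, reaching half its maximum around 0.2–1 pM. The 6-FP response may hold at baseline and then turn upward at the highest doses. Its silence on coated wells reflects direct recognition only, and cannot predict what follows uptake by dendritic cells.

Question 2. How does she find the range she can defend?

Answer. She tests both reagents at identical concentrations, from well under 0.1 pM to her maximum, always with dendritic cells. She plots both curves alongside a background of dendritic cells and T cells alone. The defensible range is where 5-OP-RU exceeds that background and 6-FP does not. Her working dose should come from its unsaturated part.

Question 3. Would an upturn make 6-FP an agonist?

Answer. It would not be enough. The effect is known from a single clone, and trace agonists, extra surface MR1 and innate activation by contaminants remain untested explanations. She should report its onset, repeat the coated assay, omit dendritic cells, and compare anti-MR1 with isotype across doses.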